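A biochemist naturally assumes that deleting a binding domain will reduce binding. Yet talin, a protein with several similar domains, can capture more partner after losing one. Talin normally folds shut, and the deletion possibly opens it, freeing sites that more than repay the loss.

An immunologist likewise expects losing two T-cell subsets to be worse than losing one. Yet infected mice can survive almost normally without both CD4 and CD8 cells, and poorly when only one subset is missing. The mechanism is unknown. What the cases share is that taking more away can improve the outcome.

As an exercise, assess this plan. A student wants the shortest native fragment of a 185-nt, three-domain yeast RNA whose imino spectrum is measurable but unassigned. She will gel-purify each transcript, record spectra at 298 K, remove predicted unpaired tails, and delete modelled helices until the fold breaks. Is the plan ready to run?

To solve this, notice that she treats loss of structure as irreversible under further deletion. That fails wherever something still present hampers the rest. A helix cut in half corresponds, in pattern only, to the half-depleted immune response. Its surviving strand probably takes a new partner, hiding the core's ability to fold much as closed talin may hide its sites. She would stop early, perhaps keeping dozens of unnecessary nucleotides.

The plan needs revision, because a misfolded RNA fragment can contain a shorter native one. Unlike T-cell subsets, moreover, the units to remove are not known beforehand. Even one or two terminal nucleotides can be crucial without prediction or probing revealing it, although how often is unclear.

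She should trim both ends in 10-nt increments and compare each imino spectrum with full length. Flank peaks may disappear, but core peaks must stay, and one clear new peak is suspect. She should then try asymmetric fragments, including ones shorter than her failures, and finish with single-nucleotide steps between neighbours that bracket a change.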